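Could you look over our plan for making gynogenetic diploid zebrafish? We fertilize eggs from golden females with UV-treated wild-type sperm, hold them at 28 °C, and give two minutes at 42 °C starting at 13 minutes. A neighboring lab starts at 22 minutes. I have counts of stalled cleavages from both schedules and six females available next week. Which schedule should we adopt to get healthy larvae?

Try 18 minutes. Your counts indicate genome doubling, but health depends on the stage you heat. At 13 minutes the pronuclei are converging, and at 22 mitosis is starting. Both stages tolerate heat poorly. Between them lies the best-tolerated moment, a gap of roughly two minutes as fusion finishes and before prophase begins.

Your embryos may run slightly fast or slow, so check locally.

1. Fix unheated, synchronously fertilized embryos every two minutes from 10 to 30 minutes. Stain DNA, α-tubulin and γ-tubulin to see when fusion ends.
2. Split each clutch among starts two minutes apart around that stage, plus 13 and 22 minutes. Keep your present temperature and duration.
3. At 35–45 and 50–60 minutes, collect regular embryos one division behind controls. Keep both one-cell and two-cell stalls, since either can develop well.
4. Score morphology at one day and swim bladders at five to seven days. Check for 50 chromosomes and golden pigmentation.

Choose by larvae with inflated bladders per treated egg. Evidence for 18 minutes is limited, and a gain per egg remains unproven.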